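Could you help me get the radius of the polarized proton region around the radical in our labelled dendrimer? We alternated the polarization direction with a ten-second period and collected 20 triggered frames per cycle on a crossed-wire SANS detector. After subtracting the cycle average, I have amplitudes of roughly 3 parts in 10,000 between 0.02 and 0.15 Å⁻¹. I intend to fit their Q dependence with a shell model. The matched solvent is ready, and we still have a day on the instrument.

A radius fitted now could be badly wrong, because the low-Q amplitudes may partly belong to the detector. Crossed-wire detectors can modulate in step with the framing, with a phase that shifts from row to row. Beam leaking past the stop spreads this modulation along the wires, where it can rival or cancel your signal. Removing the cycle average leaves it intact.

Use your last day to run the solvent with the same microwave cycle, trigger, frames, geometry and beamstop, aiming for comparable statistics. Do not normalize either run by a beam spot, whose apparent transmission change may be the same artefact.

On a common scale, subtract each run's own cycle mean to obtain Z. Calculate C = (2/20)ΣZ cos(2πk/20) and S = (2/20)ΣZ sin(2πk/20) over frames k. Subtract the solvent's C and S from the dendrimer's at every Q, and fit your shell to those differences.

Then refit the unsubtracted Z with an added background smooth in Q and time, including incoherent scattering constrained by NMR. Quote the difference between the radii as systematic uncertainty.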